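About a day after a green reporter virus infects a culture, the glow can start to fail. Fused, dying cells go dark and pass for uninfected, although their clustered nuclei still give them away. When a signal depends on vitality, physical structure is often the more reliable witness.

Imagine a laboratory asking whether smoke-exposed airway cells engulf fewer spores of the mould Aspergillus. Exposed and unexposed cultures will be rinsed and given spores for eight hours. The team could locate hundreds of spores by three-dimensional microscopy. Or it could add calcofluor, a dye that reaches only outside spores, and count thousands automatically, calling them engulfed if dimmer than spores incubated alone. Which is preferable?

The faster method gives dimness a single meaning, when a struggling organism may simply be hard to stain. The spores are the counterpart of those fading cells, and the airway cells supply the stress. Smoke might then appear to change engulfment when it had only changed staining.

Spores sharing a dish with airway cells can indeed stain faintly while outside, probably because they stop germinating. Comparison with spores kept alone, even for the same time, can exaggerate uptake severalfold.

Microscopy is therefore worth the labour. The team should label spores in advance, fix the cultures, and trace cell membranes with fluorescent wheat germ agglutinin (5 µg/mL for 30 minutes). In confocal slices covering each cell from top to bottom, it should examine 100–200 cell-associated spores per well, counting as engulfed only those entirely inside the outline.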